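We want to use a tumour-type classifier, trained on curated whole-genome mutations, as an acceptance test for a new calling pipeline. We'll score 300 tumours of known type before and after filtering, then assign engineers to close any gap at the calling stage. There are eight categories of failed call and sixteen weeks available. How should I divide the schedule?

You're about to share out effort among error sources whose individual costs are unknown. An even division assumes similar costs, yet a mistake repeated in every sample can outweigh many irregular ones, probably because its effects all point one way.

In your pipeline that would be a false substitution recurring in a particular sequence context, possibly spread over several failure categories. Giving each category two weeks could leave the important repair unfinished, and you might underestimate its benefit severalfold.

A lone artefact can be responsible for most of such a gap, perhaps four-fifths, although the share in your pipeline has to be measured. Make that the first scheduled job. With the classifier frozen, rank the 96 substitution classes by their excess in failed calls over passing and training calls of the same tumour type. Check the leaders for single-base repeats, especially runs of guanine. Drop one candidate at a time and record the fraction of the gap it closes. Confirm the best in tumours you've held back, and only then allocate the remaining weeks, starting with that repair. Keep all the quality filters in the released pipeline.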